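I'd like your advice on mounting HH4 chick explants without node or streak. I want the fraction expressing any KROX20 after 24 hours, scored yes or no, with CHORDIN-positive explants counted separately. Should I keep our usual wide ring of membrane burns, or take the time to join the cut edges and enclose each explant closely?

Split tissue with room to grow can shift about, which misleads anyone reading its layout afterwards. In these explants, the neural halves often collide and protrude backwards through the open slot, so that OTX2 lies behind KROX20. Some of yours may well do that.

To mislead you, though, the movement would have to change your score, and a KROX20 patch counts as positive wherever it has been carried. Loose confinement can serve for marker presence alone.

Keep the wide ring. Fix at 24 hours, examine each whole explant for signal, and report the fraction positive, with the CHORDIN groups separated as you intended.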